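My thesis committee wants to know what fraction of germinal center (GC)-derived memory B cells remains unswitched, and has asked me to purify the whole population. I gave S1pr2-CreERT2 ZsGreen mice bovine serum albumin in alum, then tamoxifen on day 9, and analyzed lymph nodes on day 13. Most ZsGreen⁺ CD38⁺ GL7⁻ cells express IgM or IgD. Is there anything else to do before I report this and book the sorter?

Reporting now would probably overstate both GC output and its unswitched share. Something like half of those green cells may have gone directly from activation to memory, picking up the label along the way, and such cells are nearly all unswitched. They arise all through the response, so a later pulse gives a similar mixture.

An IgM⁻ IgD⁻ gate would erase the unswitched GC progeny you're asking about. An albumin probe could make purity worse, since direct memory cells may be likelier to bind it. What distinguishes the two groups is how often they have divided, which you can measure this way.

1. Generate S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, Col1a1-tetO-H2B-mCherry mice. On doxycycline, their cells lose half their mCherry per division. Don't substitute tdTomato, whose spectrum overlaps it.
2. Six days after immunizing, inject 2 mg doxycycline intraperitoneally. Follow with six days of drinking water at 1 g/L, sweetened with 5% sucrose.
3. Deliver tamoxifen by gavage on day 9, and take nodes between days 12 and 19.
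4. Stain for B220, CD38, GL7, CD95, IgM, and IgD. Pool CD4, CD8, NK1.1, F4/80, and viability dye in near-infrared.
5. Among live, dump-negative single cells, find the B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ population.
6. Split it by mCherry, using the same mouse's follicular cells as the bright control and its CD38⁻ GL7⁺ CD95⁺ GC cells as the faded control.
7. Collect both fractions without isotype or probe gates. Bright cells are GC-independent, while faded cells have divided at least four times and are predominantly GC-derived. Calculate your unswitched fraction within the faded group.

Labs don't all agree on this, and heavy extrafollicular expansion can blur the split. Make sure that your GC cells have almost all faded, bright memory is rarely switched, and faded memory is richer in mutations, CD80, and PD-L2.

Without these mice, you can still purify green switched memory, but that won't answer your committee's question.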